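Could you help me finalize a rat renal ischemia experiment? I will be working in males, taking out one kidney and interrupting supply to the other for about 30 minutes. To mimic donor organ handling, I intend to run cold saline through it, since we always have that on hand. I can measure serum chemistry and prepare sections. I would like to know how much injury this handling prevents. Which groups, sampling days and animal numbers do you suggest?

Most people would count cold saline as protection, yet it can injure the kidney more, and for longer, than leaving it warm and full of blood, which is only mildly damaging over 30 minutes. Your most important change is the fluid. Use a preservation solution such as histidine-tryptophan-ketoglutarate (HTK) at 4 °C, where it works best. Saline is roughly as harmful at 15 °C as at 4 °C.

Results elsewhere are mixed, and HTK has not been shown to beat no flush, so test this yourself:

1. Run sham, clamp-only, vessel repair without flush, cold saline and cold HTK groups, with matched ischemia times. Add both fluids at 15 °C if temperature interests you.
2. Pilot the day 1 creatinine difference between saline and clamping, d, and its standard deviation, s. Use about 16(s/d)² + 1 rats per group, plus losses, for 80% power at two-sided α = 0.05.
3. Sample creatinine and urea at baseline and days 1, 3 and 5. Score necrosis in subgroups on those postoperative days, expecting the clearest separation on days 3–5.
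4. Confirm that shams remain normal and clamp-only rats are improving by day 3.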